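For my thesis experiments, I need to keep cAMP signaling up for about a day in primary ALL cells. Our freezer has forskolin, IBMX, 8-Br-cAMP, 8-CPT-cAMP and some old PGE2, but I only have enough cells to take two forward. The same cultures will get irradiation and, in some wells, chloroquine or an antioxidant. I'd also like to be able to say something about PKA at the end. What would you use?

I'd take 8-CPT-cAMP and forskolin, in separate arms. At 100 to 200 µM, 8-CPT-cAMP enters cells well and resists breakdown enough to suit a day's exposure. Forskolin at 20 to 50 µM raises the cells' own cAMP, so agreement between them argues against off-target effects. Add each 30 to 60 minutes before irradiation, leave it in, and match DMSO throughout.

The forskolin response can fade within hours and varies between patients. To sustain it for a day, add 50 to 100 µM IBMX to the same wells. 8-Br-cAMP is a reasonable backup but is less permeable, often needing 0.5 to 1 mM. I'd skip the old PGE2 because its potency is uncertain.

Both choices also activate EPAC, so neither proves PKA involvement. Check phospho-CREB Ser133 or phospho-VASP Ser157 at 1 and 24 hours, by flow to save cells. To claim dependence, buy Rp-8-Br-cAMPS and pretreat a few forskolin wells, confirming that phosphorylation falls. H89 is too unselective to carry that claim alone.

Pilot the combinations in REH or NALM-6 before spending patient cells, starting with 5 to 10 µM chloroquine and 100 µM fresh ascorbate or Trolox. Avoid N-acetylcysteine (NAC) with 8-CPT-cAMP, because the pair can kill B-cell precursor ALL cells without irradiation, which looks like lost protection. If you must use NAC, take 8-Br-cAMP as your analog. Keep an unirradiated control for every combination, since cAMP can also change the substantial spontaneous death of primary ALL cells.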